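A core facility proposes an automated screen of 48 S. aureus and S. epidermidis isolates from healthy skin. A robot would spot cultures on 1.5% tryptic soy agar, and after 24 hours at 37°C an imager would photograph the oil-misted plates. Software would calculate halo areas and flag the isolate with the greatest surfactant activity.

**1. Would precise imaging be enough to justify the flag?**

No. It would identify the largest halo, but it would not measure extract activity. With S. aureus L0021-02 and S. epidermidis L0021-06 on this agar, S. epidermidis wins on 24-hour halos and S. aureus on extracts of rinsed 18-hour colonies. How widely this extends is unsettled, so agreement in the robot's panel needs testing.

**2. What should the facility add?**

It should start with a drop-spreading assay that includes the small-halo isolates, using three independent cultures each. Staff should rinse unsprayed 18-hour colonies, vortex them for 10 seconds in 500 µL of sterile water and dispense 20 µL onto Parafilm M. Diameter at one minute gives the score, with wider drops scoring higher. Water and 1% SDS serve as references, and unrinsed 24-hour suspensions at matched optical density control for handling.

**3. What should the software report?**

It should show two rankings, without labeling either as surfactant production. When different isolates lead by more than replicate error, it should flag both and print the assay beside each name.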